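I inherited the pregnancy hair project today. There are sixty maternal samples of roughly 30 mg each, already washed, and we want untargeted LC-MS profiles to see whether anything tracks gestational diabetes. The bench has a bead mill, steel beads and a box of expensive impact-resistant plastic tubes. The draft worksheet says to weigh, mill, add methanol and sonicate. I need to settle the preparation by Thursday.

I should pour each dry powder into a fresh, tared tube and weigh it before any methanol goes in. Staying in one tube would save material, but the steel will have scuffed its wall, and methanol pulls contaminants out of scuffed plastic, however expensive it was.

Could I just rely on blanks? They would flag the extra peaks, but a weak metabolite suppressed by that background would stay missing. Lost powder is the easier problem, because I can calculate normalized intensity as feature intensity divided by transferred powder mass.

So the worksheet becomes this: dry to constant mass, mill dry with three beads for about 30 seconds, transfer without beads, weigh, and then add 1 mL of methanol. Whatever clings to the old tube stays there, with no scraping or rinsing.

I have little evidence for how much this gains with our tubes. Before Thursday I'll mill blanks, extract some in place and give the others a mock transfer, then compare their feature counts and total signal.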